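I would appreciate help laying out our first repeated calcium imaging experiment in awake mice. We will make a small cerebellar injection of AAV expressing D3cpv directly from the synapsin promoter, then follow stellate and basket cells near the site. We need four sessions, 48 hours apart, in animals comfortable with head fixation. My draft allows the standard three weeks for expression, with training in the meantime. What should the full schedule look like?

Move the whole experiment into the first ten days. These interneurons are bright enough by days 3–4, but their axons soon bleb, and death follows two to four days later. They stay usable for roughly six days, or twelve with mannitol, so a three-week wait would probably miss them entirely.

1. Set a cautious deadline. With injection as day 0, use day 5 without mannitol or day 10 with it. Purkinje cells labeled by two-virus tetracycline-transactivator amplification last weeks longer, so do not borrow their schedules.

2. Count backward using latest start = deadline − (sessions − 1) × spacing. You need mannitol, and 10 − 3 × 2 gives day 4. Book days 4, 6, 8 and 10. That leaves no slack, so drop a session if you can.

3. Finish handling, apparatus familiarization and injection habituation before surgery. For lengthy head-fixed training, implant the headplate in an earlier operation.

4. Give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. Allow about three days of recovery, then practice head fixation and map cells on days 3–4 if the mouse is well.

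5. Before committing the main cohort, pilot your batch and dose. Take stacks of the same cells every two to three days from day 3, looking for beaded axons, swollen somata and missing cells. Reset the deadline to two to three days before the first change.

6. Repeat the stacks at each session and about three days after the last. Flag recordings that shortly preceded damage, and counterbalance any treatments. Damage in previously unimaged fields argues against the laser as the cause. Moderate brightness and normal resting calcium do not establish health.

The evidence for these dates is thin and applies to 35 nL of stock, with windows fitted a day later when mannitol is used. Lower titers or more distant cells may last much longer, but book early unless your pilot shows that.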